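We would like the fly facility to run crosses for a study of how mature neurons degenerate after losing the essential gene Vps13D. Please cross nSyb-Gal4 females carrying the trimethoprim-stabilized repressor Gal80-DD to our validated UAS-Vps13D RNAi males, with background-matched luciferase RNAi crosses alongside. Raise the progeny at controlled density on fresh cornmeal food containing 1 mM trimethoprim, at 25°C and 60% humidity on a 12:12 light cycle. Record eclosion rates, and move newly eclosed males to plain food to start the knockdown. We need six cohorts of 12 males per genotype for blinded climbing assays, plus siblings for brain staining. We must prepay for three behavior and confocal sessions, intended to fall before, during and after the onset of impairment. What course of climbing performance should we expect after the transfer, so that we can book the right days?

The transfer is meant to be day zero, but these flies take their last trimethoprim meal as larvae. At 25°C, wandering and metamorphosis add up to nearly five days without feeding. Throughout that time Gal80-DD needs drug to remain stable, and nSyb-Gal4 is expressed as the adult nervous system is being built.

Could enough drug carry over? If I generously allow tissue levels a hundred times what Gal80-DD needs, that margin lasts about seven halvings. Covering five days would then require a half-life of around seventeen hours or longer. A pupa cannot excrete as an adult does, which helps, but wandering larvae can clear drug, and pupae may metabolize it or sequester it away from the brain. I can't count on protection lasting, so I see a substantial risk that knockdown begins before eclosion.

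Fresh food and controlled density make poor larval dosing less of a worry, but neither bridges that gap. The luciferase crosses account for drug exposure and normal aging, and the validated RNAi makes outright failure unlikely. Normal eclosion rates would reassure me only a little, since a fly can emerge with neurons already damaged.

That leaves two quite different courses. If repression holds, I would expect normal climbing at first, several days for drug, Gal80 and existing Vps13D to disappear, and then a decline, perhaps in the second to fourth week. That timing is a guess. If repression lapses in the pupa, the flies may climb poorly from the outset or decline within days. There might then be no unimpaired session to book, and even a later decline could partly reflect development.

I wouldn't prepay yet. I would first run one small pilot under these exact conditions, crossing the driver stock to a UAS fluorescent reporter and examining late pupal and newly eclosed brains against drug-free controls, while following RNAi and luciferase males with simple climbing tests every two or three days. If the brains are dark at eclosion and climbing starts normally, I would book around day two, the observed onset and a week after it. If they are already bright, the induction scheme needs changing, because no choice of dates would isolate degeneration of mature neurons.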